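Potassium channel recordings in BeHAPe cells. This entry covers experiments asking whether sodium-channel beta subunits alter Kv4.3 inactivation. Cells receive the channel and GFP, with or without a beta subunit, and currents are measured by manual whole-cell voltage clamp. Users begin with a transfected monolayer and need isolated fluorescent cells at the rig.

1. Wash, resuspend and plate in conditioned medium, because fresh medium promotes blebs that block sealing. Prepare it beforehand from cultures held one week past confluence, filtered at 0.22 µm.
2. Detach with Versene the day before recording, allowing overnight recovery.
3. Immediately strain through 10 µm mesh and barely pipette, since shear also causes blebbing. Seed several dishes sparsely.
4. Finish each dish within about 30 minutes in bath solution, before membranes deteriorate.

The benefit is partial and rests on one laboratory's observations, so check sealing in a pilot.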